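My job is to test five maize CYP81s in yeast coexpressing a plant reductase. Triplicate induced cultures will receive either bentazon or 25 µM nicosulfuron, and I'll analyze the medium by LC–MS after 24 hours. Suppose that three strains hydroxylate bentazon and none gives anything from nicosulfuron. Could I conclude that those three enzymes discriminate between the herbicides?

I'd be attributing to an enzyme the behavior of the whole system around it. When that system treats compounds differently, its preferences look like enzyme specificity.

Here the system is intact yeast, which can hydroxylate bentazon yet yield no detectable nicosulfuron product even when its P450 accepts both. Poor uptake is the likely reason. I could report bentazon activity, but claiming selectivity might understate the enzymes' range.

Nicosulfuron should start in microsomes: 250 µg protein per 100 µL, 200 µM herbicide and 1 mM NADPH, at 28 °C for 20 minutes, or up to 120 for weak activity. I'll include CYP81A9 on nicosulfuron itself, plus empty-vector and no-NADPH reactions. If we add pinoxaden or clodinafop, the blind spot can reverse. Without microsomal validation, their negatives will need 24-hour feeding against empty-vector cultures, however well the protein is expressed.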